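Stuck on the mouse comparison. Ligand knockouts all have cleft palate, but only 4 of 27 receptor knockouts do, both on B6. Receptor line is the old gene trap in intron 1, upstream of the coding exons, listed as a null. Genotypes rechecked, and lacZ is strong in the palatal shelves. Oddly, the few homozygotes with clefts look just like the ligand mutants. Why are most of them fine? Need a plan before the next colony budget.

My best bet is that the gene trap is leaky. Splicing around an intron 1 cassette leaves the coding sequence intact, and a little normal receptor may be enough to close most palates. That would explain why the few clefts match the ligand mutants. Strong lacZ shows that some transcripts are trapped, but not that all are.

The next possibility is an alternative promoter downstream of the insertion, which would also make functional receptor. Third, the allele could be null, with a second receptor carrying most of the signal. Background is an unlikely explanation with both lines on B6.

To tell these apart, dissect E13.5 palatal shelves from four to six homozygotes and wild-type littermates, keeping embryos separate. Run RT-qPCR across the exon 1 to exon 2 junction and across two downstream coding exons, with no-RT controls, and sequence the products. Residual signal in both assays means splicing around the trap. Coding exons without the first junction suggest another start site, which 5' RACE can locate. Add a western if you have a good antibody, and take even 5 to 10 percent of normal expression seriously. Meanwhile, check existing E13.5 palate expression data for related receptors.

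If transcript or protein persists, budget for a true null. Look for an existing deletion or floxed allele through IMSR first, or use two CRISPR guides in B6 zygotes to remove an essential coding region shared by every isoform, then confirm the protein is gone. Allow roughly nine to twelve months to reach homozygotes. Keep the trap, since trap over null should give intermediate penetrance and a useful allelic series. Score these alongside the ligand knockout and wild type at E17.5 to E18.5, because cleft pups die and get eaten. If your 27 were collected after birth, check for missing homozygotes, as you may be undercounting clefts. If the null matches the ligand knockout, you don't need a second receptor to explain the gap.

If the trap really lacks transcript and protein, or the new null is still milder, put the money into a double mutant with the best coexpressed candidate receptor. Use a verified null, since losing a gene in either the same pathway or a parallel one can worsen a leaky allele. The qPCR takes about a month including timed matings, so I'd hold off expanding the colony until then.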